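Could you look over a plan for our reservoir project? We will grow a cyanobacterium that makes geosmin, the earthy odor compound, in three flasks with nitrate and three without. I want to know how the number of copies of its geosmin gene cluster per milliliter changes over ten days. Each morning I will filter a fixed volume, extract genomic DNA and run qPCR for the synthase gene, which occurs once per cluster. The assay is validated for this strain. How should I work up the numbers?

Your single assay will do the job, with an ordinary standard curve.

One gene becomes a risky representative when its RNA is used to describe a whole pathway. In a nitrogen-starved *Microcystis* strain, RNA-seq readings within the microcystin cluster go down, go up or show no detectable change, depending on the gene. You, however, are extracting DNA and counting copies. Each cluster contributes one target, however strongly any of its genes is transcribed.

Run a tenfold dilution series of a quantified standard on each plate, along with no-template controls and extraction blanks. Fit Cq = slope × log10(copies) + intercept, where Cq is the quantification cycle, and read your samples from that line. Dilute a few extracts to check for inhibition.

Copies per milliliter equal copies per reaction × dilution factor × (elution volume ÷ template volume) ÷ milliliters filtered. Average the technical wells first, and treat each flask as one replicate. Then plot both groups against time and report the result as cluster copies per milliliter.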